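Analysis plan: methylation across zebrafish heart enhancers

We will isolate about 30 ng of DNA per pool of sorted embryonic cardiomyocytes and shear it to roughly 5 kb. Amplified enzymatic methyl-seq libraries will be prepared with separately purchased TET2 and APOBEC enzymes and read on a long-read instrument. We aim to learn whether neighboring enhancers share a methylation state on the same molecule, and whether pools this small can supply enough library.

A quick pilot could wrongly conclude that we need more embryos, when changing denaturation might supply the missing library. With NEBNext reagents and about 1–50 ng of long human cell-line DNA, roughly 67% formamide at 80 °C yields more than the usual 20% at 85 °C. Our species and enzyme reagents differ, so we will compare the conditions before committing the study samples.

1. Add an unmethylated spike-in of about 5 kb to three pilot DNA samples before adapter ligation.
2. Ligate adapters and carry out TET2 oxidation. Divide each sample equally, giving three replicates per condition, and bead-clean all halves identically.
3. Elute each half in 6.6 µL of elution buffer.
4. To the test half, add 13.4 µL of formamide and heat at 80 °C for 10 minutes.
5. Bring the reference half to 16 µL with buffer, add 4 µL of formamide and heat at 85 °C for 10 minutes.
6. Chill each tube immediately. Without purifying, add the APOBEC reagents to 100 µL, which lowers formamide in the test half to about 13%.
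7. After deamination, use matching cleanups and the same number of PCR cycles, stopping short of saturation so that a plateau cannot hide a yield difference.
8. Measure library mass and size distribution, then sequence. Calculate conversion as the fraction of spike-in cytosines read as thymine.

This comparison will tell us whether the change helps with our reagents, though not why. The deciding measures will be the amount of long library and spike-in conversion.

If both conditions perform poorly, we will examine DNA quality, bead losses and enzyme activity. If 67% formamide gives more long library with near-complete conversion, we will adopt it for every pool. Otherwise, we will retain the standard condition provided it performs well.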